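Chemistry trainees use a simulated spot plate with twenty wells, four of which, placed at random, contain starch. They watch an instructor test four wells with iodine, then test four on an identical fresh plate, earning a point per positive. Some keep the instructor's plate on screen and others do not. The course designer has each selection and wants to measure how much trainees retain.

A retention figure based on means could count trainees who remember every well as forgetful. Hiding the plate may prompt some to repeat the instructor's entire selection, even when they understand the scoring.

Suppose the instructor finds two positives. A trainee who remembers only those guesses twice among eighteen wells, two of them demonstrated negatives. Repeated negatives therefore average 2 × 2/18 = 2/9. An exact copier always repeats two. One copier among every nine otherwise flawless trainees thus gives the same mean, 2/9.

Whole selections separate these accounts. With h positives shown, the guesser matches the instructor with probability 1/C(20−h, 4−h), where C counts combinations. Here that is 1/153, so frequent matches are very unlikely to be luck.

Accordingly, set aside all-positive demonstrations and identify trainees who match exactly on at least half the rest. Compare their share across conditions, and describe the score gap both with and without them. How common they are in this setting is unknown. To learn why they copy, ask them, and test recall of wells and colours separately.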